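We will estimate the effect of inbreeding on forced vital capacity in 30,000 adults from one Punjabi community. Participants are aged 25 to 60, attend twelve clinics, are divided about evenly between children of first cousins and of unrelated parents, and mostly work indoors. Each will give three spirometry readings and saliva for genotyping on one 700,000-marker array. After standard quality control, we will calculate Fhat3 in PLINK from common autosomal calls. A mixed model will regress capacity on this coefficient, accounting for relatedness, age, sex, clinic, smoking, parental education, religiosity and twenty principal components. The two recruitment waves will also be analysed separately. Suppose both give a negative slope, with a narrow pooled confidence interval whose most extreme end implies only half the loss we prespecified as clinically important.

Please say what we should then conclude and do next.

A small slope is reassuring only if nothing has flattened a larger one, so that is the possibility that matters here. Fhat3 responds to allele frequencies and genotyping error as well as inbreeding, and saliva brings bacterial DNA that can degrade calls. However, children of first cousins average about 0.0625 more inbreeding than children of unrelated parents, a contrast that hundreds of thousands of common, quality-controlled markers should measure well. Their long homozygous segments also contain the rare recessive variants missing from the array. Background endogamy does little harm, since each person's coefficient is measured directly.

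The adjustments could remove signal along with confounding. Principal components and relatedness may partly track families that favour cousin marriage, but they mainly describe additive similarity, and severe overlap with inbreeding would have widened the interval. Height is absent from the model, so any loss operating through shorter stature remains in the estimate, as it should for a total effect.

Cousin marriage also marks social circumstances. Parental education, religiosity, smoking and clinic cover the obvious routes, and leftover disadvantage would more probably exaggerate a loss than hide one. Variable spirometry effort should mostly add noise. Severely affected people may have died or never attended, a risk both waves share, but that chiefly limits whom the result describes.

I would conclude, with reasonable confidence, that inbreeding is associated with modestly lower forced vital capacity, and that a clinically important average loss is excluded in adults like these over the range observed. Causation is less certain, and rare recessive lung disease in particular families remains possible. The next step is to report the pooled and wave-specific estimates against the prespecified threshold and close the question as posed, without further recruitment or assays.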